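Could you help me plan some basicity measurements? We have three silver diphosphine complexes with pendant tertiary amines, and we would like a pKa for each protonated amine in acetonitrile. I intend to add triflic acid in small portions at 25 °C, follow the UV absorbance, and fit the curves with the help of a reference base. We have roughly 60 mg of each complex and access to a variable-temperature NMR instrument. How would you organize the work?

Establish where the proton goes before fitting anything. A smooth absorbance curve can come from metal loss as easily as from amine protonation. There is a silver chloride complex of a bulky dimethylaminophenyl phosphine in which triflic acid protonates phosphorus and displaces silver, even in cold dichloromethane. Cold HCl protonates its nitrogen and leaves the metal attached. Your chelating ligands and solvent may behave differently, so test each complex as follows.

1. Dissolve 10 mg in CD₂Cl₂ and record starting ¹H and proton-decoupled ³¹P spectra in the cold. Acetonitrile freezes at about −45 °C, so it cannot serve for this first test.

2. Cool the tube in dry ice/ethanol to about −70 °C and add 1 equiv of 4 M HCl in dioxane. That is 0.25 µL per micromole of complex. Some starting material may remain.

3. Transfer it to a precooled probe and repeat the spectra at −70, −60 and −50 °C. Stop there, since the known protonated complex is reported to decay slowly when warmer.

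4. Look for N–H together with a new phosphorus signal split by silver. Leave proton decoupling on, or P–H coupling could pass for silver coupling. A phosphorus singlet with a proton doublet of around 500 Hz shows that phosphorus has taken the proton and released silver. In that event, abandon the HCl recipe for that ligand.

5. Separately, examine a CD₃CN sample with your intended acid at your titration temperature. Look for the same signatures, and check that base restores the original spectrum. Reversibility alone is insufficient, because released ligand could rebind.

Success in step 4 does not establish an acetonitrile pKa. HCl has no demonstrated advantage in that solvent, and if chloride binds silver, that equilibrium would enter your fit too.

Titrate only the complexes that show intact, reversible nitrogen protonation in step 5, and report the others without an amine pKa.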